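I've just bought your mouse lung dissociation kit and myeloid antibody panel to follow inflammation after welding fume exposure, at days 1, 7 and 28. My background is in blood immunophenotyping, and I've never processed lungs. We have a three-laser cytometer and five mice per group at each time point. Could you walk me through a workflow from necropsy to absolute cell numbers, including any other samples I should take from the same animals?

I'd lavage each mouse, digest the right lung for flow and fix the left for histology. Practise on two spare mice first, and run air controls at every time point.

1. Euthanise by anaesthetic overdose, since cervical dislocation can bloody the lavage. Collect blood for counts and plasma.
2. Cannulate the trachea and lavage three times with 0.8 mL cold PBS. Freeze the first supernatant for protein, LDH and cytokines, and pool the cells for counting and flow.
3. Perfuse the right ventricle with 5 to 10 mL PBS until the lungs pale. Collect the mediastinal nodes if you want lymphocyte responses.
4. Tie off and remove the right lung, weigh it, and freeze one consistent lobe for metals or RNA. Weigh the remainder. Inflate the left with formalin at 25 cm of water.
5. Mince and digest according to the kit insert, typically 30 to 45 minutes at 37°C. Overdigestion costs viability and epitopes.
6. Filter at 70 µm, spin at 300 to 400 g for five minutes, lyse red cells briefly and resuspend in a recorded volume.
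7. Stain a known fraction, about one to two million cells, with viability dye, Fc block and the panel. Add counting beads after the last wash.
8. Gate live CD45+ singlets, then Ly6G+ CD11b+ neutrophils, Siglec-F+ CD11c+ alveolar macrophages and Siglec-F+ CD11c-negative eosinophils. Separate the remainder using CD64, Ly6C and MHC II, checking these against your panel and filters.
9. Divide cell events by bead events, multiply by beads added, and divide by the fraction stained. Scale by weight to the whole right lung, and report lavage separately.

The big difference from blood is macrophage autofluorescence, especially in FITC, so bring unstained lung from both groups and FMO controls. Fume loading also raises side scatter, so keep that gate generous. Stagger necropsies in batches of about five, mixing groups, so tissue isn't left waiting.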